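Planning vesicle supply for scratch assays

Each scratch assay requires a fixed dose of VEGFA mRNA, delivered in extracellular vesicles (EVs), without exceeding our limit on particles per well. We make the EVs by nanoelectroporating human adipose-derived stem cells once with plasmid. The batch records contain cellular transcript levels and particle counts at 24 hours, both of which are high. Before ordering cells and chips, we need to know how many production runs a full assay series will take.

Establish the collection window before calculating the number of runs. EV mRNA can peak around hour 8, with no obvious lag behind cellular mRNA, and fall steeply while expression and secretion remain strong. The 24-hour records therefore cannot predict the dose a run supplies.

1. In a pilot run, save and replace the medium at 4-hour intervals from poration through hour 32. Discarding a recovery medium could lose the richest material.
2. Process untreated and buffer-porated cells alongside. These reveal how much release the pulse causes without any plasmid.
3. Purify small EVs by size exclusion, because they hold most of the intact message.
4. Digest the extracted RNA with DNase and include controls lacking reverse transcriptase. Residual plasmid would inflate the apparent dose.
5. Record each interval's particle total, N, and transcript total, M, calibrated with synthetic mRNA. The ratio M/N exposes poorly loaded fractions that counts alone would pass.
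6. Tabulate ΣM and ΣM/ΣN at every candidate endpoint. End collection once additional medium contributes mostly particles, which use up the allowance per well while adding little dose. Begin with 0–16 hours, and try ending at 8–12 if the pool is too dilute.
7. Verify full-length transcript in the pool and protein production in recipient cells, since qPCR also counts fragments.
8. Divide the copies required per well by ΣM/ΣN and check the result against the particle limit. Then divide the copies required for the series by ΣM per run, rounding up, to obtain the number of runs.

The suggested hours have narrow support. Repeat the pilot whenever the cells, cargo, device or pulse settings change.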